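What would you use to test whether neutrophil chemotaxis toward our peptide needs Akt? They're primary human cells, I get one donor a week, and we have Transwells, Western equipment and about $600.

I'd use MK-2206 in your Transwells, then confirm any effect with ipatasertib. They inhibit Akt by different mechanisms, so agreement argues against an off-target effect. Small vials of both and a phospho-PRAS40 Thr246 antibody should roughly fit your budget, but get quotes first. That antibody works for both drugs, whereas phospho-Akt can rise with ipatasertib.

Use the first donor to find your conditions. Test tenfold peptide dilutions, since chemotaxis curves are usually bell-shaped. Also pretreat cells for 30 minutes with 0.3, 1 and 3 µM inhibitor, stimulate for two to five minutes, and blot to find the lowest dose that suppresses phospho-PRAS40. Lyse straight into hot sample buffer with protease and phosphatase inhibitors, because neutrophil proteases destroy samples quickly.

For migration, put 200,000 freshly isolated cells in 100 µL on 3 µm, 24-well inserts, over 600 µL of attractant. Use HBSS with calcium, magnesium and 0.1 to 0.5% low-endotoxin BSA, with inhibitor or 0.1% DMSO in both chambers. After 45 to 60 minutes at 37 °C, count the cells below, adding EDTA to release any that stick.

Run duplicates or triplicates, including buffer alone, 10 nM fMLF as a positive control, and equal peptide on both sides to distinguish chemotaxis from random movement. Test the drugs against fMLF too, and check viability with trypan blue. Collect four or five donors with every condition run on each, and analyze them as paired data.

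If both drugs reduce migration in healthy cells, you have good evidence that Akt contributes, although a matching drop with fMLF would suggest a general role in movement. If migration persists with phospho-PRAS40 suppressed, Akt is probably dispensable. Should money run short, start with MK-2206 and the antibody, and buy the second drug once you see an effect.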